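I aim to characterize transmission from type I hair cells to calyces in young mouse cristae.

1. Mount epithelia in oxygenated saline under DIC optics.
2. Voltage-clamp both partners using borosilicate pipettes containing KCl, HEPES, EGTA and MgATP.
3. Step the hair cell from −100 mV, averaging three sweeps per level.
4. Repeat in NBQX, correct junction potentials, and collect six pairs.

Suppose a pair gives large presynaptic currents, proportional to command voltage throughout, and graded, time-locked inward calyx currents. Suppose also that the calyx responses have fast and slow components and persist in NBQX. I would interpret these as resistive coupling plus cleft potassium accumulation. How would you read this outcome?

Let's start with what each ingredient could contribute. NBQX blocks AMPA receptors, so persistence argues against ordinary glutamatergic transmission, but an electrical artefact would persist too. Junction potentials only shift the voltage axis. The KCl deserves more thought, because the presynaptic pipette is a potassium reservoir right beside the calyx, kept from it only by the seal and the hair cell membrane.

Do we have evidence that this barrier is intact? A hair cell stepped upward from −100 mV should open potassium channels, giving gradual activation, a bent current-voltage relation and tail currents. A large current proportional to voltage throughout is what we expect from a pipette that has lost its seal. Positive-going commands would then drive potassium from the tip onto the calyx, in step with the command and in proportion to its size. The calyx could respond with a prompt inward current and a slower phase as potassium builds up and its own channels respond. NBQX would block none of it, so both components could appear without a working hair cell.

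I would read this as probable seal failure and withhold the transmission claim. We should inspect the same presynaptic sweeps before averaging or leak subtraction, looking for membrane capacity transients and voltage-gated currents. A holding current near −10 nA at −100 mV would mean only 10 MΩ, close to an open pipette. If the membrane signatures are missing, we exclude the pair, and count only pairs that retain them towards the six.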